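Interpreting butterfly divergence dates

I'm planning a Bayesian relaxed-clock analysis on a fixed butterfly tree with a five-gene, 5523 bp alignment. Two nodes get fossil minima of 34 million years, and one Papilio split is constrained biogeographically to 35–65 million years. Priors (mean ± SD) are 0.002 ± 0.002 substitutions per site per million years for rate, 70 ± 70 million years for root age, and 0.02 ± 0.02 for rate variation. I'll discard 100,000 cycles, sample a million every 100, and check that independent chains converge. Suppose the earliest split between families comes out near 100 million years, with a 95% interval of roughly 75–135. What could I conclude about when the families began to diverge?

Let's ask what each input does besides its intended job. The sequences measure rate multiplied by time, so we need calibrations to get years. The fossils only set floors, which leaves the Papilio constraint supplying the only calibrated ceiling and much of the scale. Our interval spans a factor of 1.8, about the same as 35–65. If that split really predates the geographic event, our dates are too young. If it reflects later dispersal, they could be too old, although bringing 100 down to 66 would require shrinking the timescale by a third.

Could the root prior be manufacturing the answer? At 70 ± 70 it is very broad, as are the rate priors, so it is unlikely to dictate such an interval. The constraints do reshape it, which we can see by running without sequence data. Converged chains show that we sampled this model properly, but cannot validate its calibrations.

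We can conclude that the sampled families probably began diverging in the Cretaceous, around 100 million years ago and plausibly between 75 and 135, conditional on this tree, clock model and calibrations. That supports divergence before the extinction 66 million years ago, without pinning down a narrower date or implying that every family is that old.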